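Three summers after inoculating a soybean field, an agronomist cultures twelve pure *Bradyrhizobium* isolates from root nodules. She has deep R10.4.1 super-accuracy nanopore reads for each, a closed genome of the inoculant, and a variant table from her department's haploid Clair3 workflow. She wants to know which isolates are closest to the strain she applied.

**What might her table lack?**

It may lack genuine SNPs that `--haploid_precise` mistook for heterozygous and silently removed. Recounting listed positions cannot reveal those lost from every carrier.

**How can she recover them?**

She should merge BCFtools and Clair3 candidates, then recount all isolates, writing N wherever either strand lacks the same clear majority. Repeats with unique mapping and ordinary coverage stay in. Allowing all heterozygous calls would mostly add errors.

**Is mapping enough?**

It is the default, but assemblies sometimes win. She should validate both against Illumina in *Bradyrhizobium* and confirm marginal groupings with polished assemblies.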